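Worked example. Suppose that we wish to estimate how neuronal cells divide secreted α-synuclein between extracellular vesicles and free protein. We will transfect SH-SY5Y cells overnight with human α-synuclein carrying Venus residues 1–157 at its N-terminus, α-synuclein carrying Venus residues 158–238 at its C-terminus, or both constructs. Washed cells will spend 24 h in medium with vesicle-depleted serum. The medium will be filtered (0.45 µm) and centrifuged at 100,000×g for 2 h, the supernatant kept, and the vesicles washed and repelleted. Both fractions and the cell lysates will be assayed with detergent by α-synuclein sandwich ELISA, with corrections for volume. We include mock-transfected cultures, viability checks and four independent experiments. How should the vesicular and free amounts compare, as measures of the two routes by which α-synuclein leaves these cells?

Free α-synuclein should greatly exceed the vesicular amount, with the pellet probably holding a few percent of the total or less. However, the ratio will describe the fusion proteins, and it cannot be taken as the split for ordinary α-synuclein.

The excess of free protein is expected because vesicles enclose very little cytoplasm, whereas the supernatant collects everything released in soluble form, including any leakage from damaged cells.

Could the tags be too minor to affect sorting? α-Synuclein is only about 14 kDa, and the fragments add roughly 18 and 9 kDa. The larger sits beside the membrane-binding N-terminus. Each is an incompletely folded piece of a protein with exposed hydrophobic surfaces, and together they assemble almost irreversibly, locking α-synuclein molecules into pairs. Membrane binding and oligomerisation are the very properties likely to govern entry into vesicles. Because the vesicular share is small, diverting just another 1% of the secreted protein could double it. An overestimate seems the likelier error, although its size cannot be predicted.

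The controls would not reveal this. Mock cultures give the endogenous background, probably too low to measure well in vesicles, and all three test conditions carry a tag.

We should therefore add untagged α-synuclein at a similar expression level, checked in the lysates, and use its vesicular-to-free ratio as our estimate. The ELISA needs no tag, and comparison with the fusions will show how much they shift the distribution.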